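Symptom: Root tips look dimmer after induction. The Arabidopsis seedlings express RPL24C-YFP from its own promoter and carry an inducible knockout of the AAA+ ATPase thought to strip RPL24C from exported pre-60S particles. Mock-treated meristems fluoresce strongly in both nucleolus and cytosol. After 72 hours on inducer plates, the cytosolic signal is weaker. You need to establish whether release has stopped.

Explanation: Dimming is compatible with a successful block. Unlike its yeast and human counterparts, this reporter is abundant in the cytosol beforehand and declines there when release fails, for unknown reasons. The microscope adds free and bound molecules together, so the decline can conceal retention on particles.

Remedy: Change to a reporter with a dark cytosolic baseline.

1. Introduce N-terminally tagged YFP-NOG1-1, a nucleolar factor whose recycling should require RPL24C removal.
2. Examine uninduced roots, and reject any line whose cytosol rivals its nucleoli.
3. Image mock and induced meristems on day three without altering the settings.
4. Subtract background from mean cytosolic intensity and score an increase. Imaging evidence is sparse, so derive the cutoff from your mock roots.

Verification: Leptomycin B at 10 µg/mL should hold the reporter in the nucleus if it shuttles. Other maturation faults could also displace it, so collect cytosolic 60S fractions from sucrose gradients of callus induced for six days. Mass spectrometry, normalized to total signal, should show more RPL24C, NOG1-1 and BUD20 than in controls.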